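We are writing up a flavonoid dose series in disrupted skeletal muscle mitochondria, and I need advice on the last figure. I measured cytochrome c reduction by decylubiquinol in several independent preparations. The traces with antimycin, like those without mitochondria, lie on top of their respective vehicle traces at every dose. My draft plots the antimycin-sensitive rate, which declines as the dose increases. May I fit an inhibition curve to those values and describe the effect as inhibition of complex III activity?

Go ahead and fit the curve. The concern with flavonoids is that some reduce cytochrome c or shuttle electrons to it from the quinol. When that raises the antimycin-insensitive rate, calculated activity can drop even though the total has not moved. Your antimycin traces and enzyme-free controls both match vehicle throughout the dose range. The decline therefore comes from the total rate, and the usual reading holds.

At each dose, take the initial rate without antimycin minus the matching rate with it. Express the result relative to the same preparation's vehicle and fit it against log concentration. Fit each preparation separately, then summarize the estimates with a confidence interval across preparations. Quote an IC50 only if your doses span the midpoint and define the curve well. Otherwise, give the percentage inhibition at the concentrations you tested.

In the paper, state that the flavonoid inhibited antimycin-sensitive cytochrome c reduction under your assay conditions. Mention that the background and enzyme-free rates were unaffected, so that readers can see why subtraction was adequate.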